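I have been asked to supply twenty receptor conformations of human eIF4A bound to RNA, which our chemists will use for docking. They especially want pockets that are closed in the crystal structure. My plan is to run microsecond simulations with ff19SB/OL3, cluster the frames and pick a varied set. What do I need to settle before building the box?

Water comes first. With these force fields, polarizable O3P disorganizes some RNA-bound proteins within hundreds of nanoseconds, beginning at long loops and termini. If eIF4A responded that way, I could mistake damage for better sampling and deliver false pockets.

I will use fixed-charge water. Even OPC disrupts some intricate RNA folds and the L1 stalk interface in microsecond runs, so I will track native protein, interface and RNA tertiary contacts throughout against matched ff14SB/OL3 replicas in SPC/E. Repeated, lasting losses missing from those replicas mean probable damage. I will inspect those regions before choosing any receptors.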